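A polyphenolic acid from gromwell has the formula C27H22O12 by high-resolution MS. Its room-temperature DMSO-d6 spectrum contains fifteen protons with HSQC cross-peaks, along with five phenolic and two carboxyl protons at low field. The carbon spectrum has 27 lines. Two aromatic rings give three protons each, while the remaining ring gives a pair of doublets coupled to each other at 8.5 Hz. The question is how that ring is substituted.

The rule for reading substitution follows from how the signals arise. In a fully relaxed spectrum, each hydrogen contributes the same area. A benzene ring has six positions, so a ring bearing n hydrogens has 6 − n substituents. Using the observed n is valid provided that every hydrogen has been seen.

That condition can fail because, at fixed area, a line gets lower as it gets wider. In salvianolic-type acids in DMSO-d6, particularly those with an aryl ether next to a carboxyl group, individual C–H lines can sink into the baseline. One then adds a little D2O and recounts, with warm HSQC and HMBC if necessary.

An invisible proton still contributes to the molecular mass, however, so it must leave a deficit:

Missing H = formula H − observed C–H − exchangeable H.

Here, the result is 22 − 15 − 7 = 0. All seven exchangeable protons were observed directly, so the balance involves no assumed hydroxyls. All 27 carbons are present as well. There is no hydrogen left to be hidden, and the existing spectra can be interpreted in the ordinary way.

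First, group the aromatic protons by their couplings, which gives sets of three, three and two. Second, apply 6 − n to obtain two trisubstituted rings and one tetrasubstituted ring. Third, read the 8.5 Hz splitting as an ortho coupling. The two protons are adjacent, so their ring is 1,2,3,4-tetrasubstituted. Fourth, take their carbon shifts from the HSQC and use a routine HMBC to place the substituents and connect the units, adding NOESY if a link across oxygen is unclear.

Finally, confirm that the assembled structure matches the formula and explains each splitting. Neither added D2O nor a heated probe is needed.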